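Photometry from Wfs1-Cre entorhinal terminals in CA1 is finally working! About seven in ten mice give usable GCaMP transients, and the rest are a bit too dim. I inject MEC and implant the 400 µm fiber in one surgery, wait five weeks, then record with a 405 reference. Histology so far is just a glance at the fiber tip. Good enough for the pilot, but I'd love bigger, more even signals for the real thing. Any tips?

Seven in ten is respectable for terminals. My bet is that the dim mice have misplaced fibers or weaker injections, so section the pilot brains and compare signal with MEC expression and the distance from tip to axon band. Then I'd work in this order.

1. Adjust fiber depth. The axons form a thin band near the radiatum and lacunosum-moleculare border, so aim about 50 to 100 µm above it. If placement keeps varying, implant three weeks after injecting and watch fluorescence as you lower the fiber.

2. Even out the injections. Two sites at 150 to 200 nl each will catch more islands, but keep both dorsal, near DV -3.3 mm from bregma. Wfs1 cells about 0.4 mm deeper may project more to the dentate gyrus. That's unproven, so check your dim mice for axons there. Use one virus lot and wait ten minutes before withdrawing.

3. Try an axon-targeted sensor such as axon-GCaMP6s, which is the best upgrade if even well-placed mice are dim. Pilot it in three or four animals.

4. Cut optical losses. Use low-autofluorescence patch cords matched to the implant's numerical aperture, bleach them overnight, and reject cannulas transmitting under about 80%. Keep excitation consistent, around 30 to 50 µW at the tip.

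While you have the sections out, check for green CA1 cell bodies, since they also express Wfs1 and could swamp the terminal signal. For the real cohort, prepare about a quarter more mice than you need and screen them against a preset signal threshold before assigning groups.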